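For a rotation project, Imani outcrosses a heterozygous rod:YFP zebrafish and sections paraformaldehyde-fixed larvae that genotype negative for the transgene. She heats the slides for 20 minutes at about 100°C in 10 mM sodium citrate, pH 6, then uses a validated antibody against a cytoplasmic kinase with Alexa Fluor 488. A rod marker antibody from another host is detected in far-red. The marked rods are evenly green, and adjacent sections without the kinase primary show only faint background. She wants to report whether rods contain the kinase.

**1. When would green rods be misleading after this preparation?**

They would be misleading if the rods contained a fluorescent protein that remained active in the detection channel. Citrate boiling can quench GFP in fixed retina while sparing YFP and DsRed, and lithium borohydride may fail to remove those two as well. In a fish with rod YFP, an apparent Alexa Fluor 488 stain could then consist wholly of reporter light. Findings vary from lab to lab, so anyone staining carriers should examine treated, unstained sections and put the target in another channel unless the reporter has fallen to background.

**2. Does that concern apply to Imani's slides?**

It does not, because her larvae did not inherit the transgene. Their rods had no YFP before heating, so the green channel was available from the outset. She has no reason to run a quenching test, add a bleaching step or change dyes. The even filling of the cells is what she would expect from a cytoplasmic kinase.

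**3. How should she finish the analysis?**

She should read it as ordinary immunofluorescence.

First, she images the stained sections and their no-primary neighbours with identical settings, avoiding saturated pixels.

Second, she outlines rods using the far-red marker, so that green brightness does not influence which cells she selects. Single optical sections help to exclude light from adjacent cones.

Third, she compares green intensity in the same part of the rod on stained and control slides. This accounts for photoreceptor autofluorescence and nonspecific binding of the secondary.

Fourth, she confirms that the pattern recurs in several larvae, treating each animal as one replicate.

Finally, she reports the images together with the control and the antibody's validation. Her signal lies in identified rods and requires the primary, so if it is consistent across animals, she can conclude that rods contain the kinase.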